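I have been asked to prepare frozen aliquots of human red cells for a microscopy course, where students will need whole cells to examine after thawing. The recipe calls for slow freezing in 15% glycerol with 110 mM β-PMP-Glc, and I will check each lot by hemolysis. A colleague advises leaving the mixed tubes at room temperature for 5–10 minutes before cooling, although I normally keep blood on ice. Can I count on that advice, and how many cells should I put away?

Yes, I can count on it. The purpose is different from a cryoprotection assay, but the cells, medium and slow freeze are the ones for which the step is known to work. It keeps about half the cells intact, where glycerol alone keeps roughly a third. My habit of parking tubes briefly on ice would leave about a fifth, as would freezing them at once. Perhaps the compound needs warmth to get into the cells, but the step works whatever the explanation.

Half surviving still means half lost, so I need to freeze at least twice as many cells as the class will use, with some spare for handling.

The clock deserves most of my attention. Longer is no safer, since half an hour on the bench brings survival down again. I will label everything first, get the bath to temperature and prepare only as many tubes as I can handle on schedule.

For each lot, I will make 300 µL aliquots at final concentrations of 15% glycerol and 110 mM β-PMP-Glc, along with matched glycerol controls. I will mix one tube every 30 seconds and move them to the bath in the same order, so that each gets exactly six minutes at room temperature. Once all have reached −5°C, I will nucleate them, hold for five minutes, cool at 1°C/min to −50°C and store them at −80°C.

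For the lot check, I will thaw tubes at 37°C and divide the hemoglobin in the supernatant by that in an equivalent fully lysed sample. One minus that ratio gives the intact fraction. I will also read methemoglobin, because cells exposed to free para-methoxyphenol can remain whole with almost all their hemoglobin oxidized.

The preparation sheet will say, "After mixing, time six minutes at room temperature for every tube, and then begin cooling."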